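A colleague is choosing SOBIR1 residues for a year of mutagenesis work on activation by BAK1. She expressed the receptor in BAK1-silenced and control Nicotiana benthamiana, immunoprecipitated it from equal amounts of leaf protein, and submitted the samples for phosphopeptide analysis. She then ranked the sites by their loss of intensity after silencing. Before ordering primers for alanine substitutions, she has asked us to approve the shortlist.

Review: Hold the primer order, because this ranking may reflect missing receptor. Kinase-dead SOBIR1 accumulates better than the active form, which makes it natural to expect plenty of receptor when signalling is blocked. Yet silencing BAK1 reduces SOBIR1 protein. Every phosphopeptide could therefore fade without any site becoming less phosphorylated, and equal leaf protein input does not correct this.

First estimate SOBIR1 abundance in each sample from its peptides that carry no modification sites. Divide each phosphopeptide intensity by that estimate. Treat sites that vanish in receptor-poor samples as unresolved, since they may just be below detection.

Next, rebuild the shortlist using unsilenced plants. Co-express SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y, and tune the inocula to give comparable receptor amounts. Harvest at about 40 hours. Check that the variants reduce cell death and the receptor's ratio of Pro-Q Diamond to Sypro Ruby staining relative to wild-type BAK1, then rank sites by their receptor-normalised decrease.

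These will be candidate BAK1-dependent sites. Showing that BAK1 phosphorylates them directly takes separate evidence.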